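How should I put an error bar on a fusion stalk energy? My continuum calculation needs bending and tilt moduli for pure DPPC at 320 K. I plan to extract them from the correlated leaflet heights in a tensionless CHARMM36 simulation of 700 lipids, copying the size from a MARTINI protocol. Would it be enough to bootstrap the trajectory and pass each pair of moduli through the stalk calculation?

Your height correlations arise from thermal waves shared by both leaflets. A periodic box of side L permits only q = (2π/L)√(i² + j²), with integer i and j, and the sharing fades near a wavevector qd. For your DPPC, that is about 0.8 nm⁻¹ in CHARMM36, down from 1.1 in MARTINI.

Before bootstrapping, take an atomistic pilot, compute C(q) = Re⟨h₊(q)h₋(q)*⟩, and try fitting κ, κθ and qd to L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd. Then count the distinct nonzero magnitudes included. Your roughly 15 nm box should offer just 0.42 and 0.60 nm⁻¹. Two points cannot determine three parameters, and neither resampling nor extra time adds a third.

If that count holds, try around 1,800 lipids and compare fits across time blocks and cutoffs. If fewer than four magnitudes qualify there, go larger. If enough qualify but the blocks disagree, more sampling may help. Once the moduli are stable, bootstrap whole time blocks and carry those pairs into your stalk energy.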